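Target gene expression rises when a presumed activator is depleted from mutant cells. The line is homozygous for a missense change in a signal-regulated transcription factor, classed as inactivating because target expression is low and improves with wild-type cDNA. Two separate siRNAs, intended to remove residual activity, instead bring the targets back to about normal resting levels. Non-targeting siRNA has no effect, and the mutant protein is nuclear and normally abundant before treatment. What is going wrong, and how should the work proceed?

Most likely the experiment is fine and the mutant protein is acting as a repressor. Many signal-regulated factors, including RBPJ, TCFs and several nuclear receptors, repress their targets until a signal converts them to activators. A mutant that still binds DNA and corepressors but cannot switch holds targets down, and removing it releases them to a basal level. Wild-type cDNA would help by competing for the same sites, so that rescue never proved simple inactivity.

The main alternative is that the mutant blocks a related activator by occupying its sites or trapping a shared partner. Off-target effects are unlikely with two independent siRNAs.

First, compare parental and mutant cells with control and targeting siRNA, with and without stimulus. Confirm depletion by western blot at 48 to 72 hours, and measure three or four direct targets by qPCR, normalizing everything to resting parental cells. A factor stuck in repression predicts that both depleted lines converge on a similar level and respond poorly to signal. If depletion restores inducibility, suspect a blocked paralog and knock that down too.

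The decisive test is to make a CRISPR knockout and add back empty vector, wild type or mutant at near-endogenous levels. The mutant should push targets below the empty vector level, while wild type restores induction. Include the mutant with an additional DNA-binding mutation, since losing repression points to action at the DNA and retaining it points to partner trapping. If knockouts are unhealthy, use siRNA-resistant constructs or a degron.

For the mechanism, check occupancy by ChIP-qPCR or CUT&RUN, and compare corepressor and coactivator binding by co-immunoprecipitation before and after stimulation. The residue's position may suggest which interaction to test first.

Meanwhile, stop using this line as a null, and revisit conclusions that relied on that assumption. Describe the allele as activation-defective with probable retained repression, and reserve dominant negative until you have tested it alongside wild type at equal dosage.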